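If the lipid PIP2 and its precursor PI both fall by a fifth, their ratio stays put. That matters because mass spectrometrists divide by PI to correct for cell input, and knocking down the enzymes that make PIP2 can lower PI too, for unknown reasons. A real loss disappears.

My other reading shows a false gain. The inhibitor CHIR99021 can reduce the amount of its target kinase, also unexplained, so the phosphorylated-to-total ratio on a blot climbs while the phosphorylated band holds steady. Both times, the experiment has altered its own yardstick.

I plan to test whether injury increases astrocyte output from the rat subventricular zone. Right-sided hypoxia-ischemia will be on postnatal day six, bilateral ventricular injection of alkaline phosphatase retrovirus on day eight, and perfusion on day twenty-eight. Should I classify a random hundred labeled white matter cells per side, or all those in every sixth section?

A fixed hundred gives me only shares of a pool that the injury can alter. That pool is my PI, or my total kinase. If it contracts through loss of oligodendrocytes, I could announce extra astrocytes where there are none.

I might have guessed it would grow, since stem cells expand after this insult. In fact, injection on this schedule labels fewer cells on the injured side, probably because the virus mostly enters dividing progenitors, which have just been depleted.

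So I'll take every sixth section, which preserves the totals. From those I'll calculate R, injured over contralateral labeled cells, and multiply it by the ratio of astrocyte fractions. Even a tripled share means more labeled astrocytes only if R exceeds a third. Each fate will go into my table as both count and fraction.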